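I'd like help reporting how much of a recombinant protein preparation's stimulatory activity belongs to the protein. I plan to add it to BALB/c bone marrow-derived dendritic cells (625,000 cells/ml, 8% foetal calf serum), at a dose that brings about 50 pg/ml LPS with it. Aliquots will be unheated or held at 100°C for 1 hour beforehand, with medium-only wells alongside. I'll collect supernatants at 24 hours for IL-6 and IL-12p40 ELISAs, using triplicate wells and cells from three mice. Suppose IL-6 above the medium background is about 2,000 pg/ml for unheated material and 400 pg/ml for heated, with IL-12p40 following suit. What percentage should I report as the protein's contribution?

The heating step is being asked to destroy the protein while leaving the LPS fully active, and an hour at 100°C cannot be trusted to do that. Endotoxin is called heat-stable because boiling does not eliminate it, but dilute LPS can still lose much of its cytokine-inducing activity. It can also be trapped in aggregating protein or lost to the tube wall.

That would be unimportant if there were too little LPS to stimulate the cells. However, 50 pg/ml is roughly 0.5 EU/ml, within the range that bone marrow-derived dendritic cells can respond to, especially with serum supplying LPS-binding protein and soluble CD14. It is also on the rising part of the dose-response curve, where losing some active LPS can cut cytokine output sharply.

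The tempting calculation is (2,000 − 400)/2,000 = 80%. Yet the same fall could come from an active protein being denatured, from an inert protein whose contaminating LPS was weakened, or from a loss of synergy between the two. IL-12p40 does not distinguish these, because LPS induces it too.

I would therefore report no percentage for the protein. You can say that heating reduced the preparation's IL-6 response by 80%, and that the preparation delivered about 50 pg/ml LPS.

To find the source, run an LPS titration around 50 pg/ml, unheated and heated, in the same buffer and tubes and at the concentration present when you heat the stock. Use LPS resembling that of your expression host. Then test the preparation after endotoxin removal, matching the protein dose, or with polymyxin B, confirming that it blocks your LPS control. Activity that survives effective LPS removal and disappears after protease digestion would be good evidence for a contribution from the protein.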